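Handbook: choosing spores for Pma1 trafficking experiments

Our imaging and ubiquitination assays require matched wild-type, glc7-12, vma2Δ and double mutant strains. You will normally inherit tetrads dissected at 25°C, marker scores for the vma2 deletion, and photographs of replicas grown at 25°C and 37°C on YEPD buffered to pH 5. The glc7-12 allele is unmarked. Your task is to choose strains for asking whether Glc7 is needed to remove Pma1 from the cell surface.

1. Do not label a spore GLC7 because it grew at 37°C on these replicas. The pH 5 medium suppresses glc7-12, so single mutants grow and could end up frozen as your wild-type control. The same caution applies to rsp5-1 crosses.

2. Spot the glc7-12 parent and wild type on buffered and unbuffered YEPD at 25°C and 37°C. If the mutant tolerates heat only with buffer, suppression operates in your background. If it tolerates heat on both, check the strain and incubator. We do this each time because the evidence is qualitative and covers just two alleles.

3. Rescore spores with intact VMA2 on unbuffered YEPD at 37°C. That medium reveals the usual temperature sensitivity and separates glc7-12 from true wild type. Every later comparison depends on this assignment.

4. Confirm vma2Δ spores by poor growth at pH 7.5, then look among them for very poor growth at 37°C on pH 5 plates. These are the candidate doubles. The 25°C plate cannot identify them, because there they resemble vma2Δ alone. Verify the allele by sequencing so that genotype does not rest on the phenotype under study.

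5. Spot independent spores of all four genotypes together at pH 5. Normalize fitness to wild type and multiply the single mutant values. A double mutant well below this product shows an interaction, which is detectable because both singles grow.

6. Shift cultures to 37°C for two hours in pH 5 medium, always including vma2Δ alone, and measure Pma1 ubiquitination and localization. Growth cannot tell you which protein functions are intact. Expect the double to lose Pma1 ubiquitination and show roughly wild-type surface levels, against about half in vma2Δ.

7. Check FM 4-64 uptake after the same shift, because a general endocytosis block could also leave Pma1 at the surface.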